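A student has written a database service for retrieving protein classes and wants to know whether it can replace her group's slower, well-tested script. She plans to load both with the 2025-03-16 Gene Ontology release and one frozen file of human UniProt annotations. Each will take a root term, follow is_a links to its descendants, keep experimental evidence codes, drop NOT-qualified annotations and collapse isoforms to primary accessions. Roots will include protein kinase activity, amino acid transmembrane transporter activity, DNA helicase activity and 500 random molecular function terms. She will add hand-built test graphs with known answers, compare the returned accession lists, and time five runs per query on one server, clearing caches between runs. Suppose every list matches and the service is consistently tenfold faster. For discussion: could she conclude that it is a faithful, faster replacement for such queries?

Let's start with what could make two programs agree without the new one being trustworthy. They might share a mistake, such as following is_a links in the wrong direction or mishandling a term with two parents. Agreement alone would not reveal that, but the hand-built graphs have answers known independently of either program, and the old script is well tested. Since the ontology release and annotation file are frozen, we also have no database updates muddying the comparison.

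Next we should ask whether the queries are too easy. Many random molecular function terms will be leaves or have no experimental human annotations, and two empty lists tell us little. However, the kinase, transporter and helicase roots give us populated branches with real descendants, and 500 random draws should add plenty of other nonempty cases. Matching the actual accessions is also demanding, because errors in evidence filtering, NOT handling or isoform collapsing would tend to add or remove entries somewhere.

We might worry that ignoring part_of links or electronic annotations leaves out real members of a protein class. That would matter if she claimed a complete biological inventory. Her claim is that the service does the same job as the script, and both apply the same rules.

Could the speed be an illusion? Stored answers or better hardware could flatter the service, but she clears caches and uses one server. A database index is a legitimate advantage, and its construction cost is paid once per data load. Heavy simultaneous use might change the ratio, though that goes beyond the comparison she is making, and a consistent tenfold gap is hard to attribute to timing noise.

I would go ahead as planned. With those results, I am confident she can call the service a faithful, faster replacement for such queries on these data and this server. The risk of an undiscovered edge case remains, but it is small and gives us no reason to change the design.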